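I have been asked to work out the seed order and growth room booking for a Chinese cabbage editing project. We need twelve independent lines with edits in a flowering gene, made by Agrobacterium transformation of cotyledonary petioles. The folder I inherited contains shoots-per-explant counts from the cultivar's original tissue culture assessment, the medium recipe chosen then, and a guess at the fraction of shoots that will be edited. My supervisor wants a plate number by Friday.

I could multiply those counts by the guessed fraction, but the explants behind them were never infected. Agrobacterium might take away one to two thirds of the shoots, leaving my booking far too small. Friday's figure must be provisional until I have run a pilot.

The pilot starts at sowing. I will germinate seed on 50 µM tenoxicam or solvent alone, aiming for three replicates of 50 explants, plus an uninfected reference. I cannot save the compound as a rescue, because it does not help in co-cultivation or shoot medium. I also need to try our NAA level and several higher ones on inoculated tissue at fixed cytokinin, since infection can leave the old recipe short of auxin.

Pretreatment might yield about 40% more shoots, but that is lightly supported and does not promise 40% more edited lines. I will count at 25–30 days, genotype, and credit at most one edited line per explant. Twelve divided by edited lines per inoculated explant gives the explants needed. I will divide by ten for plates and add a margin.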